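A chemical biologist would naturally assume that a plant hormone receptor, once redesigned for a new chemical, ignores its old hormone. Yet high hormone doses still trigger it weakly, probably because the pocket keeps some affinity. Two switches intended to be independent then interfere.

Protein biochemists meet a similar surprise with GDF15, a secreted protein that matures by cleavage. With its usual cutting site mutated, it still appears at mature size in one cell line, possibly through a second site. In both cases, a change meant to abolish an activity leaves some behind.

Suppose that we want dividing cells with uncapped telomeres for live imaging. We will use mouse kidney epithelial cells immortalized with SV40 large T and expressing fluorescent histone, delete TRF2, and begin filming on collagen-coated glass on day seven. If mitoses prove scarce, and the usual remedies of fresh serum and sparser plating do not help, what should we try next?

The plan relies on a suppressed brake staying off under intense, prolonged pressure. Partial suppression can suffice in quiet conditions and fail when the input grows. Large T stands where the mutations stood, and uncapping resembles the high hormone dose. Division may therefore be scarcer than expected, with the culture conditions wrongly blamed. Unlike the hormone, however, this stimulus cannot simply be diluted.

Large T mouse fibroblasts are not p53-null: sustained uncapping induces p53 targets, probably through incompletely restrained p53, and they stop proliferating. In kidney cells this is a suspicion to test. Measure Cdkn1a, Mdm2 and Gdf15 against undeleted controls on day seven. If they rise together, film earlier or try a verified Trp53 knockout. Knockout should remove any p53-driven induction, although chromosome fusions may still limit division.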